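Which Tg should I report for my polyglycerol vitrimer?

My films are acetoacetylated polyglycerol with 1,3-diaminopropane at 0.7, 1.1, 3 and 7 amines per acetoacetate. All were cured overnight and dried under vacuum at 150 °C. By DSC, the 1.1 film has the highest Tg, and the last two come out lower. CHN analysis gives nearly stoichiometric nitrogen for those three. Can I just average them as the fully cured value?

Don't average them, because they are probably different networks. Averaging assumes a plateau, which you get with long diamines as drying converts pendant amines into crosslinks.

Count the atoms between your nitrogens and add three. You get six, the size of the aminal ring a singly attached diamine can make by attacking its own enamine. Excess feed creates many such loose ends. Each ring wastes an acetoacetate and apparently survives drying, so Tg falls. CHN cannot reveal how the nitrogen is connected.

Report Tg and transition width for each feed, and add films at 1.0, 1.2, 1.4, 1.8 and 2.5 to locate the peak. Run a long ether diamine alongside them. Compare infrared spectra before and after drying: an ester band coming back at 1739 cm⁻¹, with a band near 1238 cm⁻¹ but no ketone at 1714 cm⁻¹, suggests aminal. This mechanism is likely but not established, so also compare swelling or rubbery modulus. For routine batches, stay around 1.0–1.2 or use a longer spacer.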